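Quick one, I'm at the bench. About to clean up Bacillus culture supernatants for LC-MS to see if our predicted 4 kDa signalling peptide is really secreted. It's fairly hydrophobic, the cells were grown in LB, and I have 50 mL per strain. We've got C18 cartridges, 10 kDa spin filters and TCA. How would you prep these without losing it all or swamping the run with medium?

Use the C18 cartridges. Skip the spin filters, which can adsorb hydrophobic peptides, and TCA, which precipitates small ones unreliably.

1. Spin at about 8,000 g for 15 minutes at 4 °C, then pass through a 0.22 µm low-binding filter. Keep the pellets and freeze 10 mL of each supernatant as a reserve.
2. Add TFA to 0.1%, check that the pH is about 2 to 3, and add acetonitrile to 5%. Spin again if cloudy and keep that pellet too, since acid can precipitate hydrophobic peptides.
3. Condition a 500 mg to 1 g cartridge with 6 mL acetonitrile, then equilibrate with 10 mL of 0.1% TFA. Load at 1 to 2 mL per minute without letting it dry.
4. Wash with 10 mL of 5% acetonitrile, then 6 mL of 20%, both with 0.1% TFA. This removes salts and much of the LB peptide background.
5. Elute separately with 3 mL each of 40%, 60% and 80% acetonitrile in 0.1% TFA, into low-bind tubes. Save the flow-through and washes.
6. Concentrate without drying completely and bring to about 100 µL in 20 to 30% acetonitrile with 0.1% formic acid. Spin, then inject a small volume of a tenfold dilution first, starting with the 60% fraction.

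Process uninoculated LB alongside, plus a deletion strain if you have one. If you have synthetic peptide, spike a spare aliquot to measure recovery. Look for the 3+ to 6+ ions and allow for processed forms, because Bacillus signalling peptides are often trimmed or modified. Surfactin may give large peaks around m/z 1,000 to 1,100 in the late fractions.

If nothing appears, check the 20% wash, then methanol extracts of any acid pellet and of the cells, although a signal from cells alone won't prove secretion. If LB still swamps the run, regrow in defined medium and harvest around early stationary phase.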